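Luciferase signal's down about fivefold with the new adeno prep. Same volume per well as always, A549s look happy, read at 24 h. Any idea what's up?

My best bet is that the new prep has a lower infectious titre, so the same volume delivers a lower MOI. Fivefold differences between preps are common, even when particle counts match.

Run threefold dilutions of old and new virus on one plate of A549s, with the same luciferase reagent, and read at 24 h. The comparison should separate the main possibilities:

- If only the new prep is low, and more volume restores the signal, it probably contains less infectious virus. Titre both by hexon staining on 293 cells, which takes about two days, then dose by infectious units per cell.
- If both are low, suspect the assay, particularly ageing substrate. Repeat with fresh reagent, and check the reader settings and cell number.
- If the new prep stays low at matched infectious MOI, some of it may have lost the insert or be replication competent. Check the cassette by PCR and test for E1, allowing for residual 293 DNA. If either problem is confirmed, regrow from an early seed.

If there's no old virus left, use a known positive luciferase lysate to check the assay and go straight to titring. For an urgent experiment, try three, five and ten times your usual volume, watching for toxicity if it's crude lysate. Freeze the prep in single-use aliquots at minus 80 so the new dose holds.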